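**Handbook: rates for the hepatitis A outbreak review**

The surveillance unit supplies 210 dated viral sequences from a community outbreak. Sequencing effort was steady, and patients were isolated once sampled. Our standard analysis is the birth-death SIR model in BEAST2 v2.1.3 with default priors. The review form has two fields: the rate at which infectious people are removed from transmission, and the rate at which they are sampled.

1. Confirm which quantities are needed, because that determines the method. When population size N or per-pair transmission β is wanted, this configuration can exaggerate N about fivefold and shrink β about tenfold, warranting a cross-check by approximate Bayesian computation with a tree-shape kernel. This form asks only for removal and sampling rates. BEAST2 estimates those well, and better than the kernel method, so proceed with the standard analysis.
2. Verify the alignment and collection dates, since the dates set the time scale for both rates.
3. Run replicate chains from different seeds, discard burn-in, and inspect agreement and effective sample sizes. Poorly mixed chains give unreliable summaries.
4. Check that the pipeline recovers both rates from simulated alignments resembling this outbreak. The evidence on its performance is limited and varies between groups.
5. Enter the two posterior medians with their units and 95% credible intervals, so reviewers can see the uncertainty. State that the model assumes homogeneous mixing, constant sampling, no onward spread after sampling, and branching at transmission times.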